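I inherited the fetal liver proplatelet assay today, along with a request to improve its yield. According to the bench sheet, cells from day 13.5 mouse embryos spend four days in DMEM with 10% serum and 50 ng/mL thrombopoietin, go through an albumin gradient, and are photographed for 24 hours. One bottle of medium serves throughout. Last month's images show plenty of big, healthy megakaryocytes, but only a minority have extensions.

Since the cells get big, I doubt that maturation is the trouble. What bothers me is the single bottle. I want cycling while they become polyploid, but afterwards I want them in G1, when nearly all proplatelet formation happens. Going without serum is thought to keep them there.

I'll leave the first four days alone, then. The moment the gradient is finished, I'll wash gently without serum and take the cells up in warm, serum-free DMEM. The same switch should serve for our marrow work, even if I drop the hirudin those cells ordinarily need during the assay.

I can't promise a gain, as reports from other labs conflict. I'll halve three independent preparations, give one half complete medium, and keep thrombopoietin identical. From hourly pictures over 24 hours, I'll calculate 100 × proplatelet-bearing cells / all megakaryocytes. I also need viability and raw counts, because a shrinking denominator could fool me, and a tubulin stain to verify the extensions. If anyone wants tip sizes, I must retain the serum wells, since starvation makes tips smaller.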